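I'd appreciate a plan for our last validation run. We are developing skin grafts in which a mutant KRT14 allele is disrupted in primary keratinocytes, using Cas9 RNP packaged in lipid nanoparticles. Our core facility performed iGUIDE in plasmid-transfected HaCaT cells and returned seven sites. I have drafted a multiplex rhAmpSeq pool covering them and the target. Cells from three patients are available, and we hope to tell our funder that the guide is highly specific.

A list like yours arises when breaks in HaCaT cells take up a short DNA tag often enough to be sequenced. It therefore reflects that line, its plasmid exposure and some chance. Nanoparticle-treated keratinocytes may leave all seven sites intact yet acquire indels somewhere that never took up a tag.

First, enlarge the pool. Use a homology tool to collect sites differing at no more than three of the 19 positions next to the PAM, and include them regardless of the HaCaT results.

Next, run the enlarged pool at high depth on patient keratinocytes given the grafting formulation and dose. Your claim rests on this measurement. Judge each amplicon against untreated cells from that patient, and look for weak signals in the other two.

Should a site prove real, retest with high-fidelity Cas9, verifying allele disruption and cell health.

Evidence here is limited and comes from other cell types, so your run is the check. Give the funder the selection criteria, site counts for each nuclease and sensitivity, noting that unlisted loci and large rearrangements remain unassessed.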